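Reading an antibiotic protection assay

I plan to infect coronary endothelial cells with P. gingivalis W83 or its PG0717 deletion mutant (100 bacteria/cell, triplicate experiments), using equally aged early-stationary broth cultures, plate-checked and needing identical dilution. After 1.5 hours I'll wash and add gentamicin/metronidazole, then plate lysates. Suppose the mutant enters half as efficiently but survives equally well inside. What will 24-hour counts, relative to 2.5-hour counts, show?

Your two time points measure different things. The 2.5-hour count mostly reflects how many bacteria entered and escaped the antibiotics, while the 24-hour count is that number multiplied by the fraction still culturable later. Dividing one by the other within each strain cancels the difference in entry.

One concern is that the deletion could make the mutant generally sickly, so that poor recovery looks like a specific persistence defect. To mislead you, that weakness would have to produce an additional loss between the two time points, since a constant plating disadvantage cancels in the ratio. Your equally aged cultures reach early stationary phase and need the same dilution for matched viable counts, which argues against a substantial growth defect. It doesn't exclude a subtle one, but there is little reason to expect it to matter here.

Another is that metronidazole enters host cells, and P. gingivalis can lose culturability during a day inside them, so absolute recovery may fall considerably. That would distort the comparison only if the strains responded differently, or if the mutant's counts fell too low to measure. Equal intracellular survival covers the former, and with just a twofold starting gap, plating enough lysate should handle the latter.

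You should therefore see about half as many mutant colonies as W83 colonies at both times, with the same 24-hour to 2.5-hour ratio for each strain. As a purely illustrative example, if W83 fell from 100,000 to 10,000 CFU, the mutant would fall from 50,000 to 5,000, giving 10% persistence for both. Expressed against the inoculum, the mutant would still look twofold worse at 24 hours, but that gap would simply be carried over from entry. The correct reading is an entry defect with unchanged persistence.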